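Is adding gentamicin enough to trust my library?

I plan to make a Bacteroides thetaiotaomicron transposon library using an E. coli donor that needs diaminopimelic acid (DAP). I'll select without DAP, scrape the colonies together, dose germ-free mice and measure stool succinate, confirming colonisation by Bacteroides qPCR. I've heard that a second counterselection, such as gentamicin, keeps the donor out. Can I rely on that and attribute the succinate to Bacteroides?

You could end up assigning two species' succinate to one. With antibiotic selection and DAP withdrawal alone, E. coli can appear in the stool DNA of germ-free mice given Bilophila wadsworthia libraries made with the donor MFDpir, probably through donor survival. Your pairing may or may not behave that way, and Bacteroides qPCR cannot tell you.

Gentamicin is a sensible thing to attempt, provided your donor is sensitive and your recipient tolerates it, but only testing will show whether it has cleared your pool.

Plate the actual inoculum aerobically, which excludes Bacteroides, with and without DAP. Run the donor as a positive control and test colonies for a donor marker, such as pir if yours carries it. After dosing, do the same with stool from mice given only the library.

If both are negative, proceed and give the detection limit. If E. coli appears, report a mixed exposure and reproduce the succinate result with a pure inoculum before crediting Bacteroides. So add the gentamicin, but hold the gavage until you have read the inoculum plates.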